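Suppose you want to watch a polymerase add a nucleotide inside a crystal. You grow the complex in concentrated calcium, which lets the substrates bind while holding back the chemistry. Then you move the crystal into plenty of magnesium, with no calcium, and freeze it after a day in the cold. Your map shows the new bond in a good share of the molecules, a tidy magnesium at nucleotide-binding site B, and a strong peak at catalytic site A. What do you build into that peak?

Try calcium and magnesium together, starting near seventy and thirty percent. Even after that soak, calcium can be the majority ion.

You may object that site B has exchanged. But its metal may come and go with the nucleotide, so it cannot speak for A. And the new bond? Product is a running total for the entire day, while the metal peak is a snapshot at freezing.

So refine the two occupancies, letting them total no more than one, with B-factors close to those of the surrounding oxygens. Let site B and product refine separately, and try several starts.

Next, count electrons. A calcium ion has eighteen, and magnesium and sodium ions have ten. If calcium alone refines to occupancy p, a full site's calcium share is about (18p − 10)/8. Long bonds won't establish sodium, because calcium also sits 2.3 to 2.5 angstroms from oxygen. An anomalous peak supports calcium, though a blank means little unless sulfur or phosphorus lights up.

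Seventy percent is a lightly tested starting guess. Your crystal may exchange completely, so let its scattering decide.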